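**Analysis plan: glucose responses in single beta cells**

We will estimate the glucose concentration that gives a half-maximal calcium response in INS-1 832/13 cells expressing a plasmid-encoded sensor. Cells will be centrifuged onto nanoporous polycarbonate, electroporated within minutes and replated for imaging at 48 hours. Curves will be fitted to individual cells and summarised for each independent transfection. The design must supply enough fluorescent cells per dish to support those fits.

All transfections will use membranes coated with about 12 nm of alumina, applied to PVP-coated polycarbonate by atomic layer deposition at 90 °C. Spinning INS-1 cells down does not by itself secure delivery. With pulsing this prompt, bare, PVP and fibronectin surfaces all admit very little plasmid, which would leave few sensor-expressing cells to fit. Alumina increases delivery greatly. We will therefore treat the coating as a fixed requirement, and set the number of dishes from the absolute count of expressing cells that coated membranes yield at 48 hours.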